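A hasty reader takes silent reporter cells to mean that a brain extract contains no seeds of aggregated α-synuclein, the Parkinson's protein. But dividing reporters can miss real seeds, possibly because aggregates grow too slowly to keep up with division. A matching reporter carrying a mutation that hastens aggregation can expose them.

Similarly, bacterial geneticists often detect extra copies of a gene by the brightening of a fluorescent marker next door. Duplications that end between gene and marker go uncounted. Both tests demand something beyond the event being sought.

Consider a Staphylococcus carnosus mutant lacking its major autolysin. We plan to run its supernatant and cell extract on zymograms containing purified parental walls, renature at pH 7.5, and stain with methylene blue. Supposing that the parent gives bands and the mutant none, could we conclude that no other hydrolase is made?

The event sought is bond cleavage, while the added demand is that wall material leave the gel. A weak hydrolase, like a slow seed or a short duplication, could be real and still fail that demand. We would then wrongly credit one enzyme with all the activity.

In Enterococcus faecalis, a muramidase undetectable on parental walls shows up on autoclaved cells of a less cross-linked mutant, probably because fewer cuts dissolve them. That single example justifies a check here. Weaken the same S. carnosus strain rather than borrowing another, confirming a higher ratio of monomers to oligomers by muropeptide analysis. Cast autoclaved mutant and parental cells separately at about 0.2% weight/volume. Removing teichoic acids can make staphylococcal walls more digestible, but stripping abolishes the enterococcal enzyme's activity, so run both substrates stripped and unstripped.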